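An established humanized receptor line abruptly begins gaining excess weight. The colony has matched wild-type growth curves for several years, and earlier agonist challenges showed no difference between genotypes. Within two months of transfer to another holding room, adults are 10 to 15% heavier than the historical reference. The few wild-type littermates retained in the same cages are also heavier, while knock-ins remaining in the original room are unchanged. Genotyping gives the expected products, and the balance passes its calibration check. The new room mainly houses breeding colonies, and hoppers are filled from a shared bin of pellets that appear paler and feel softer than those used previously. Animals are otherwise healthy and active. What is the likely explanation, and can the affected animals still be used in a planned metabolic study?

They are most likely eating breeder chow. It is usually higher in fat and energy, often paler and softer, and would be expected in that room. Heavier wild-type cagemates and unchanged knock-ins in the original room both point away from the allele.

Ask the facility which product fills the bin and compare its label with the original diet. Save some pellets, and record the lot and each cage's transfer date. Then restore the original chow from a dedicated container, flag the cage cards and weigh weekly. If the diets prove identical, compare room temperature, light cycle and cage density.

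I wouldn't use the affected animals in the main metabolic study. Weight may normalize, but changes in adiposity, liver fat and insulin sensitivity can outlast it. Use knock-ins and wild-type littermates from the original room, or breed a fresh cohort from unexposed parents, since maternal diet also affects offspring metabolism.

If replacement is impossible, allow roughly six to eight weeks on the original diet, then check body composition, fasting insulin and glucose tolerance against unexposed animals. Use equally exposed littermate controls and report the diet history, though your few wild types may leave that comparison underpowered. Otherwise, the heavier animals remain useful for pilot work and practicing procedures.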